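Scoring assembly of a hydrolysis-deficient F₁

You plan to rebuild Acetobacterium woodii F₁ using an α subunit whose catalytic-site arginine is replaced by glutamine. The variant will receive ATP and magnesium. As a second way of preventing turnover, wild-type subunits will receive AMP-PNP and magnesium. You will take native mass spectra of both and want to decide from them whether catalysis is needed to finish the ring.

Expect both spectra to end at α₂β₂γε, with fewer dimers for the variant. Their agreement does not show that catalysis closes the ring, because wild type reaches α₃β₃γε with ADP or ATPγS. Why the third pair is missing is unknown. Outcomes are not consistent between labs, so verify them with your proteins.

1. Add wild-type samples with ATP, ADP, ATPγS and no nucleotide. Measure everything at the same gentle settings, keeping each sample's nucleotide and magnesium present.

2. Identify each largest complex, allowing for tags, charge states and detached ε. Two pairs plus stalk weigh about 270 kDa, and three about 378 kDa.

3. If wild type with ATP lacks the heavier species, repair the preparation or settings first.

4. Check other absences in solution, since weakened dimers can survive a sizing column yet barely register in spectra. For rings, try a column in matching buffer that keeps control rings intact and resolves two-pair complexes.

Report a block only if the solution check agrees. If ADP completes the ring, report that catalysis is dispensable.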